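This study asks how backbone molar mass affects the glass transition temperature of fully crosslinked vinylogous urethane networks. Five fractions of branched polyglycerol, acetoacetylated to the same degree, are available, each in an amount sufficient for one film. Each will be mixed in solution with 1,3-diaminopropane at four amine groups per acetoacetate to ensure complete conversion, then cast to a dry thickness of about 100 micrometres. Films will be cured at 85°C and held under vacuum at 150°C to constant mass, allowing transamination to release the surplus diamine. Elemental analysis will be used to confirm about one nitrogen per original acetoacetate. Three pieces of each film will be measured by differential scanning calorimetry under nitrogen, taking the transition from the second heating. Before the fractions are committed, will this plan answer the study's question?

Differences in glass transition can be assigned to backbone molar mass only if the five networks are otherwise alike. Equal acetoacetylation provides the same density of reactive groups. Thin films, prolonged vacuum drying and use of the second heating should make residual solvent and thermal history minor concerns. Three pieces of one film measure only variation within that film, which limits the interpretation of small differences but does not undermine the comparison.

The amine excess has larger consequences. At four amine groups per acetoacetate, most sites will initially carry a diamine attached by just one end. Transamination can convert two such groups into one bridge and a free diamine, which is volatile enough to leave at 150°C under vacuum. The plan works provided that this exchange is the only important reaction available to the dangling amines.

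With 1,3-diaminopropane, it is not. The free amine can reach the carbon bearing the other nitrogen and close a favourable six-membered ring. The resulting cyclic aminal uses up an acetoacetate without joining two chains, and a large excess puts most sites in a position to form it. Whether it would reopen during stripping cannot be settled on paper. Limited experimental evidence indicates that the transition falls at high diaminopropane feeds, even in thin films held under vacuum at 150°C, and that nitrogen content can still look about right. Persistent aminal is the probable cause, although that is not proven.

Neither constant mass nor elemental analysis counts bridges, so the five films could pass both checks while being incompletely and perhaps unequally crosslinked. The plan as written therefore cannot be relied on to isolate the effect of molar mass.

All five fractions should instead be cured with one longer ether diamine, whose ring would be too large to form readily, at about 1.0 to 1.2 amine groups per acetoacetate. A trial film of expendable acetoacetylated polymer should come first. Its infrared spectrum after stripping should show enamine bands near 1649 and 1597 cm⁻¹, with little unconjugated ester at 1739 cm⁻¹, before any scarce material is cast.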